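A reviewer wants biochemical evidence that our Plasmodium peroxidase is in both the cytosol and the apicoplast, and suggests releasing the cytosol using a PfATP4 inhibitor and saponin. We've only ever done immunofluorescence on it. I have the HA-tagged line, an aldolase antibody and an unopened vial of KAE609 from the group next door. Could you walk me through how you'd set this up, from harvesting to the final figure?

I'd treat live trophozoites with KAE609, add saponin, and blot both fractions. The drug makes the parasite plasma membrane accumulate cholesterol, so saponin releases cytosol while the apicoplast should stay behind. You'll also need an apicoplast lumen marker, such as anti-ACP or anti-Cpn60.

- Dissolve KAE609 at 10 mM in DMSO and freeze aliquots.
- Confirm that your saponin releases aldolase only after drug treatment. Pilot 0.02 to 0.1%, and change lots if necessary, since some fail.
- Split 40 mL of synchronous culture (30 to 34 hours, 5% parasitaemia, 2% haematocrit) in normal-sodium medium. Sensitisation needs sodium influx, and rings may stay sealed. Give DMSO, 100 nM or 1 µM drug for two hours at 37°C.
- Without washing out the drug, add saponin to 0.05% with protease inhibitors for about two minutes.
- Spin cold at 3,000 g for five minutes, save the supernatant, and wash the pellet twice in PBS.
- Load equal cell equivalents of total, supernatant and pellet. Probe for HA, aldolase and the apicoplast marker. If aldolase remains, check stage and saponin before raising the dose.

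Haemoglobin distorts supernatant lanes and can react with ECL, so capture your protein on anti-HA beads if necessary, with an untagged control.

Show the blots and quantify three biological replicates. Base your conclusion on 1 µM, since lower doses can clear aldolase yet leave other cytosolic proteins looking organellar. Proteins differ, so check that retention plateaus with dose before quoting a percentage. Dual localisation predicts that some HA leaves with aldolase while some stays with the apicoplast marker. Protection of that remainder from thermolysin, lost with Triton, supports an organellar pool, which your immunofluorescence identifies. If separation is poor, titrate digitonin on saponin-isolated parasites instead.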